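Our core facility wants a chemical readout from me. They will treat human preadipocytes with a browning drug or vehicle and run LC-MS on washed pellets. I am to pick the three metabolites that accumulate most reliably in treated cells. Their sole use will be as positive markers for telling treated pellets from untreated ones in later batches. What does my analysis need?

I would worry about picking only increases if I were hunting for a compound that copies the drug. In these cells, such a metabolite can fall inside, rise weakly in the medium, and still cause browning when added. But my markers only have to be higher in treated pellets, which is exactly what we will measure. Anything secreted or leaked has no bearing on whether they do that job. I will compare drug with vehicle in the usual processed table, control the false discovery rate, and choose the three largest consistent increases.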